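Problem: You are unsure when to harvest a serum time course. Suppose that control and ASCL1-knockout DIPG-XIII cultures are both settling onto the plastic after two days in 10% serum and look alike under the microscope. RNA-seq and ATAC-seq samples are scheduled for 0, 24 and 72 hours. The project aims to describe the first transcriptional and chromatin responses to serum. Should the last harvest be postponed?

Assessment: A short exposure misleads when the question is whether cells keep their ability to make spheres in serum. Both genotypes attach at first, and controls regrow spheres only after two to three weeks of increased death. That question calls for a count at four to five weeks.

This project concerns the first molecular responses. In DIPG-XIII, RNA and chromatin changes appear within about three days, so the schedule already covers the period of interest. Similar appearance at this stage is expected and does not imply similar expression or accessibility. Waiting several weeks would sample the survivors of the die-off, long after the initial response.

Action: Start replicate cultures of both genotypes at equal density with the same serum lot. At each time point, collect the whole culture, including cells that have yet to attach. Check viability, divide each sample between the RNA and nuclei preparations, and process the genotypes side by side. Compare each with its own zero-hour baseline, then compare the responses. Take the last harvest at 72 hours as scheduled.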